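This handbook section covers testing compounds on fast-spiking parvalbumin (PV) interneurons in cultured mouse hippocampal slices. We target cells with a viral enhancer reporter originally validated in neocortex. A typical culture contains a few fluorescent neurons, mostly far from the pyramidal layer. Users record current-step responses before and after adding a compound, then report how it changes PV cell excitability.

A rushed experiment could assign a drug response to PV cells when it belongs to another cell type. Sparse, displaced labeling warns that a reporter may have selected a different population. The G42 transgene illustrates the risk: it marks fast-spiking cells in neocortex, yet its piriform cells adapt, with resistances near 450 MΩ and spikes about 1 ms wide. Whether our vector behaves similarly must be checked before dosing.

1. Stain sister cultures for PV and compare counts, positions and overlap with the reporter. This helps distinguish incomplete labeling of PV cells from labeling of other cells.

2. Measure resistance with a small pulse and choose increments using ΔI = ΔV/R. A 4.5 mV change takes 60 pA at 75 MΩ but only 10 pA at 450 MΩ, so borrowed steps can jump well past threshold.

3. Record labeled cells in neocortical tissue cultured alongside, sampling at 50 kHz to resolve narrow spikes. Normal fast spiking there makes a general culture or rig problem less likely.

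4. Record PV-Cre-labeled cells in hippocampal cultures of matching age. This is the most important comparison, because it shows how the intended class behaves locally. Widening neocortical acceptance ranges cannot tell you that.

5. Extract resistance, time constant, rheobase, half-width, maximum rate, last/first interspike interval ratio, sag and interval variability. Keep healthy slow cells, since discarding them would hide a mismatch.

6. Pool the cells, transform each feature as z = (value − mean)/standard deviation, and cluster using Ward's method. Standardizing stops features with large numerical values from dominating.

7. If reporter cells separate from the local benchmark, switch to PV-Cre for compound testing. If they intermingle and stain for PV, proceed, because a sparse label can still mark the expected type.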